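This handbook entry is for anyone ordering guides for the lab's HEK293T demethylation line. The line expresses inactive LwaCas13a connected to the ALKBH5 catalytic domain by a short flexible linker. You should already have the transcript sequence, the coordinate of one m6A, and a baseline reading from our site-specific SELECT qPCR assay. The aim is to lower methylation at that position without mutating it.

1. Choose a unique 28-nt window containing the methylated adenosine (position 0), by default −14 to +13. Despite ALKBH5's preference for single-stranded RNA, guides even 3 nt away can fail with this fusion.

2. Order the window's reverse complement, so the spacer covers the base. Ignore offsets from other Cas13 editors, because reach depends on the construct.

3. Compare two or three overlapping windows by SELECT and keep the best, since the ideal position is unknown.

4. Include a flanking guide as a likely negative, because the boundary has been little tested.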